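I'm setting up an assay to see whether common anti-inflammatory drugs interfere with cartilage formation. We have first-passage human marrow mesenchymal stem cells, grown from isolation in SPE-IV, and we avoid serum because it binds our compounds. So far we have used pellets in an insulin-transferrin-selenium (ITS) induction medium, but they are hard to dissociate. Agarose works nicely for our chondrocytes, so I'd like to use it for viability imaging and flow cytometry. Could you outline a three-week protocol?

Build the assay on induction medium containing 5% SPE-IV, in every drug and vehicle well, at every feed. On pellet medium alone, your stem cells can die in agarose by day 10, leaving you unable to interpret drug toxicity. Your pellets and chondrocytes would give no hint of this, because neither needs the supplement. The small share of expansion medium keeps the embedded cells alive and lets them differentiate.

1. Make up high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Resist swapping SPE-IV for albumin-containing ITS+, as the source of protection is unknown.
2. Suspend the cells at 9 million/mL in 2% low-melting agarose, and place 100 µL disks in 24-well plates.
3. Begin with a drug-free pilot that includes disks lacking SPE-IV. The 5% figure is a starting point from a single laboratory, so you need your own confirmation.
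4. Replace the medium on each of the first three days, then at intervals of two to four days through day 21.
5. At about day 10, compare live/dead staining in undigested disks from both conditions. Use undigested disks for your later toxicity measurements too.
6. At day 21, incubate each remaining disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
7. Add a fixable viability dye and label surface integrin α10. Then fix, permeabilize and label procollagen IIB. An antibody to total collagen II would also detect the nonchondrogenic IIA form.
8. Gate on live cells and report the IIB-positive fraction, since α10 alone misses many converted cells. Be prepared to exclude about half the cells as dead, possibly from the release procedure.

Once the supplemented pilot shows both survival and conversion, introduce your drugs, holding SPE-IV constant across all doses.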